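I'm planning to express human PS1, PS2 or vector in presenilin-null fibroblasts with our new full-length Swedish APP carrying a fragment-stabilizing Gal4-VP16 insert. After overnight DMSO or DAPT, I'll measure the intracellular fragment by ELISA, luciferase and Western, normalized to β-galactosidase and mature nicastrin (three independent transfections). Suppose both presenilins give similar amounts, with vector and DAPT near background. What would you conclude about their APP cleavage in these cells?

I picture one of these APP molecules being made, travelling through the secretory pathway and losing its ectodomain to α- or β-secretase. Its remaining stub waits in the membrane until it meets an assembled γ-secretase. Once cut, the intracellular fragment would normally be destroyed quickly, but the insert helps it survive to enter the nucleus and still be present at lysis. With no presenilin, or with DAPT, it is never released, so the low controls tell me that the signal reflects the intended cleavage.

Could the new construct itself dictate the comparison? The Swedish mutation favours β-cleavage, and the insert might alter trafficking, which could matter because PS2 resides more in late endosomes and lysosomes than PS1. However, both enzymes receive the same substrate, the Swedish change lies outside the membrane, and the insert is on the cytoplasmic side. Once released, the fragment should have the same lifetime whichever presenilin freed it. To manufacture a match, the construct would need to favour the weaker enzyme by about the amount of its disadvantage, and nothing here suggests that. Agreement of the ELISA and Western with luciferase also argues against a saturated transcriptional reporter.

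I also consider the stub's wait. If shedding is slow, a slower enzyme could clear nearly as many stubs overnight as a faster one. That would matter for a claim about catalytic rates, but it does not undermine a statement about how much APP gets cleaved in these cells.

I would conclude that PS1 and PS2 each restore DAPT-sensitive cleavage of this APP substrate and yield comparable amounts of intracellular fragment relative to assembled complex under these conditions. That concerns the initial ε-cleavage that releases the fragment. Intrinsic kinetics and the amounts or lengths of Aβ produced by subsequent trimming are separate questions.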